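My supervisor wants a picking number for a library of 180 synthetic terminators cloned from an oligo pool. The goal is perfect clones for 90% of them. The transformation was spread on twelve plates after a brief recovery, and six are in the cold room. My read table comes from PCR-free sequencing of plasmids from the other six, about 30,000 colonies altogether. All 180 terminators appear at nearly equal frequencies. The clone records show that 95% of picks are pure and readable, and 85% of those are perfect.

I should first check what these reads represent. Picking forecasts become too hopeful when the frequencies were measured before ligation, transformation and plating, since those steps can deplete designs. This table was made from colonies of the very transformation I will pick from, and from far more of them than I will need. Whatever cloning did is already in the counts, so the ordinary sampling calculation applies.

A terminator with frequency p has a chance of 1 − (1 − 0.95 × 0.85 × p)^N of being recovered in N picks. With p near 1/180, each pick has a chance of about 0.0045 of supplying a given terminator in perfect form. Reaching 90% takes N = ln(0.10)/ln(1 − 0.0045), or about 510 colonies.

Six 96-well plates hold 576 picks and give an expected recovery of about 92%. I will average the formula over the actual frequencies to account for the slight unevenness, then send that number to my supervisor and start on the stored plates. The estimate needs no further discount or sequencing.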